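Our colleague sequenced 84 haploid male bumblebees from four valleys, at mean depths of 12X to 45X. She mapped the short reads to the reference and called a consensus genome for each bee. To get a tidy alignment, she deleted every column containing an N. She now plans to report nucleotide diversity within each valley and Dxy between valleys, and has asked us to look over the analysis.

Those estimates would probably be too low. Variable positions fail most often, so demanding calls in all 84 bees discards much of the variation and favors reference-like sequence. It can also conceal the tendency of shallow genomes to resemble the reference.

She should restore the columns and select bees instead. Plot each bee's distance to the reference against depth, and keep those beyond where the curve flattens. For each pair, divide differences by all sites called in both, then average within and between valleys. Shallower bees belong only in comparisons with similarly shallow bees.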